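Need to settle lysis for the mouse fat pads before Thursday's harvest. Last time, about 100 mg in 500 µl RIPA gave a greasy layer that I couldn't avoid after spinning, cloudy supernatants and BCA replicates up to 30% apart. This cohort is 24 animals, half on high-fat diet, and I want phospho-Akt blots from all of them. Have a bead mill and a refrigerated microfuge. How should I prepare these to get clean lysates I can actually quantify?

I'd homogenise without detergent, remove the fat, and only then add detergent. Bead milling in RIPA emulsifies the lipid, which clouds the lysate and interferes with the BCA.

On Thursday, snap freeze the pads immediately in roughly 100 mg pieces, keeping spares. Match fasting time and depot across animals and alternate diet groups, since phospho-Akt responds quickly to feeding and handling. If you want insulin responsiveness, you'll need insulin and saline groups, as the basal signal can be faint.

Add 400 µl of cold 50 mM Tris pH 7.5, 150 mM NaCl and 1 mM EDTA, with fresh protease and phosphatase inhibitors, to each frozen piece. Mill for two or three 20 second bursts, cooling on ice between them. Spin at 6,000 g for 15 minutes at 4 °C to firm up the fat cake, then lift it off with a cold spatula or pipette through it with a gel loading tip. Resuspend the pellet in the aqueous layer to retain membrane proteins, and transfer both to a fresh tube.

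Add concentrated detergents to give 1% NP-40, 0.5% deoxycholate and 0.1% SDS, and leave on ice for 30 minutes. Spin at 16,000 g for 15 minutes at 4 °C, collect from beneath any film, and repeat until clear, sacrificing the last 50 µl. Work in batches of six to eight. High-fat pads yield less protein per milligram, so use 200 mg in 500 µl if they come out dilute.

Run the BCA in triplicate at 1:5, with standards in matching buffer, aiming for agreement within 10%. Load about 20 µg, block in BSA, and normalise phospho-Akt to total Akt, with both diets and a pooled reference on every gel.

Try one spare fatty piece before committing the cohort. If it stays cloudy, methanol and chloroform precipitation will remove the remaining lipid, and you can redissolve the pellet in 2% SDS for the BCA.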